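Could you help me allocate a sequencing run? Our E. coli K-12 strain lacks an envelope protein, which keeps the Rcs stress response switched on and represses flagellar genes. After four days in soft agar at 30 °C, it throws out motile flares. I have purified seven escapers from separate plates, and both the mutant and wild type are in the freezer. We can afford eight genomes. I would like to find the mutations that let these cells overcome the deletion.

Most people would sequence all seven escapers and their parent, then choose the gene hit most often. However, the colony edge selects both for relief of your defect and for faster spreading in general, and one clone can gain both within days. Even a gene mutated in all seven could be an adaptation to soft agar. I would do this instead.

1. Put wild type through the same selection. This matters most. Start independent colonies alongside the mutant, matching the original medium, temperature, lighting and four-day incubation. Purify their edges identically, even if they look ordinary, and freeze spares.

2. Sequence the two unselected parents, four independent escapers and two independent wild-type edge isolates.

3. Subtract each parent's variants from its descendants, checking for large deletions and insertion elements too. Compare backgrounds by gene, since the alleles may differ. Mark genes hit in both as probable assay adaptations.

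4. Sort the remaining changes by operon and pathway before discarding any. Because Rcs is overactive, look for damage to the components that activate or carry out the response. Single hits in rcsF, rcsD and rcsB in different escapers would all point to one explanation.

5. Resolve ambiguous recurrent genes by sequencing just those loci in your spare controls. If a gene mutates in a fraction f of selected wild-type lineages, n controls miss it with probability (1 − f)^n. At f = 0.5, two miss it a quarter of the time.

6. Check whether the escapers make flagellin again. Rebuild a candidate suppressor and any shared adaptation in the unselected mutant, separately and together, and put the adaptation into wild type. Score spreading early, before fresh suppressors arise.

The evidence for this approach is limited, and shared mutations may still contribute to escape. Call your hits candidates until you have tested the rebuilt strains.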